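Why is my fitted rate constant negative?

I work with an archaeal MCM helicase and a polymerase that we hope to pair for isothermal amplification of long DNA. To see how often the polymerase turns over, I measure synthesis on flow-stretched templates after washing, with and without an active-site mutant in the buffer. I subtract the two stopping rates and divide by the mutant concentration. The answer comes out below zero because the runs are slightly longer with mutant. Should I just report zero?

Best answer: Don't round it away yet. Your subtraction assumes that the mutant leaves the spontaneous stopping rate unchanged. What you actually calculated is k_ex + [k₀(c) − k₀(0)]/c, where k_ex describes displacement and k₀(c) is spontaneous stopping at mutant concentration c. If spare polymerase binds the helicase ring and makes it more stable, that expression can be negative.

First check that the difference survives dropping bins below the resolution of your inactive tethers. Then do the experiment that matters most, which is adding wild type at exactly the mutant's concentration. Your mutant should be exonuclease-deficient as well. If both improve uninterrupted runs equally, the benefit probably comes from binding. If wild type outperforms the mutant, exchange may be happening underneath.

I can't say that your MCM is stabilized this way, so test whether it unwinds farther with only the mutant present. Try several concentrations, too.

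Your assay also misses replacement after the polymerase falls off unaided. To detect that, follow bulk products under saturating mutant and look for normal growth that stops near your unchallenged single-molecule total length.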